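Test AirID activity on another protein

Unfused AirID, a proximity biotinylation enzyme, gives no detectable band of its own on a biotin blot, even when active. This holds after purification from E. coli, and after wheat cell-free synthesis and overnight incubation with 500 nM biotin at 26 °C. Judging it by self-labelling could therefore make you discard working enzyme.

AirID may lack accessible lysines, or it may release activated biotin too slowly to label itself visibly. Neither explanation is established, and the advice is the same for both.

Use a substrate carrying the BirA acceptor peptide (AviTag), which reveals activity that the enzyme-only blot misses. Choose one that is not already biotinylated and differs in size from AirID. Start with 2 µM purified enzyme, 1 µM substrate, 25 µM biotin, 1 µM ATP and 5.5 mM magnesium chloride for 30 minutes at 37 °C. These amounts suit radiolabel detection and the ATP is very low, so try more ATP if the blot is faint or blank. Include a no-enzyme control, and blot for biotin and the enzyme's tag. A labelled substrate proves catalysis only, since wild-type BirA also passes.

For proximity labelling, the following test is workable, though not shown to beat alternatives. Fuse AirID to a bait with a known partner, such as p53 with GST-tagged MDM2; untagged MDM2 runs too close to the labelled fusion. Mix 5 µL of each cell-free product for one hour at 26 °C, then label with 500 nM biotin in 15 µL for three hours. Look for a partner band, using unfused AirID and a non-interacting protein as controls. A true partner can still escape labelling.

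Before relying on self-labelling in another construct or system, run the acceptor reaction beside your enzyme-only test, sampling before and after incubation. If the enzyme alone gains biotin, self-labelling is usable there. If only the substrate does, disregard the missing band; this result does not explain its absence. If neither does, check expression, reagents and detection. If the no-enzyme lane is labelled, resolve that background first.

Whether unfused AirID self-labels in mammalian cells, with other tags or with more biotin is not established. Fusions such as AirID-p53 do become labelled, possibly on the bait, and cell-free BioID and TurboID label themselves. For these, a self-band above controls shows activity, though not partner specificity. TurboID purified from E. coli is already labelled, which shows only activity during expression, and it can fail the acceptor test.

For unfused AirID, keep any preparation that labels the acceptor substrate, and move on to a known partner.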